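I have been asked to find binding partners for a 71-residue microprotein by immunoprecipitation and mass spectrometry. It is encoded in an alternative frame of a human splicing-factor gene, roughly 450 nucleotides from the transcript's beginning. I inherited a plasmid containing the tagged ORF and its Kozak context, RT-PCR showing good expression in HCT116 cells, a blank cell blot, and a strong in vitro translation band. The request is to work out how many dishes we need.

I should test the native leader before scaling up. Extra dishes will do little if ribosomes mostly pass over the bait's start codon. Trimming to the Kozak context removed competing AUGs, but it may also have removed sequence whose help outweighs their cost.

I will make two more plasmids extending back to the transcript's 5′ end, leaving one unchanged and eliminating the upstream AUGs in the other. With the tag and downstream sequence held constant, I will transfect all three into HCT116 cells and compare bait against mRNA. My first bet for yield is the long version without upstream AUGs.

The in vitro band only tells me where to look on the gel. Extracts can favor the very construct that fails in cells, and RNA transfection can narrow the gap, so my pilot must use DNA, as the pulldown will.

I cannot assume a rescue, because this behavior is not established across genes. Once I have a band that vanishes when its start is mutated, I will estimate dish numbers from a small immunoprecipitation.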